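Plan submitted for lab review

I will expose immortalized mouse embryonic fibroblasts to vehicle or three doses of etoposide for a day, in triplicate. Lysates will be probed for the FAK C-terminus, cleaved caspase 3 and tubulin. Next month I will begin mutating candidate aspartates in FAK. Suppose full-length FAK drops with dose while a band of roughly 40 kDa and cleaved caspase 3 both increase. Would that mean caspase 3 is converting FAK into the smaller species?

The customary move is to treat mirror-image bands plus an active caspase as proof of cutting, but the same picture results when one protein is lost and another is synthesized. That is what happens in these cells. Etoposide induces the transcript for FRNK, a separate 40 kDa protein that shares FAK's C-terminus and hence your epitope. Replicates and a clean dose response cannot distinguish the two accounts.

Please revise the plan as follows.

1. Add an inhibitor arm and an RNA readout. Use 20 µM etoposide for 24 hours, with and without QVD-OPh, alongside vehicle. Verify the caspase block. Blot as planned, and perform RT-PCR on FRNK's unique noncoding exon. If the band stays and the transcript rises, that points to FRNK, which is what I expect. If the band goes and there is no transcript, that points to caspases. A weaker band together with transcript suggests a mixture, while an unchanged band without transcript suggests a further source, perhaps a different protease.

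2. Obtain Fak exon 15 knockout fibroblasts and treat them alongside wild type. This is the addition that matters most. They make no FAK but keep the internal transcription unit, so a band induced in them cannot have been cut from FAK. Do not substitute a deletion that also removes that unit, as the band would disappear and seem to confirm cleavage.

3. Since the knockout only excludes a source, confirm the band's identity in cells deleted for the Frnk-specific noncoding region. You should see no small band at all, and the same FAK level as in equally treated wild-type cells.

Caspases do cut FAK in other settings, but your supposed blot would not show it here. Spend next month on these experiments, and order aspartate mutants only if the band proves to depend on FAK.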